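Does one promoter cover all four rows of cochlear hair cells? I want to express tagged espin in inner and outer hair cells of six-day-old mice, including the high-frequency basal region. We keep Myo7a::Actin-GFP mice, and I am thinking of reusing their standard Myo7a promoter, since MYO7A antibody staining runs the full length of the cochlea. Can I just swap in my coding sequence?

Don't count on it. Despite that antibody pattern, six-day-old Myo7a::Actin-GFP mice express clearly in inner hair cells while most outer hair cells are missed, and basal ones almost entirely. Test your construct in a few day-six cochleae, using fixed imaging settings and MYO6 staining to show every hair cell. Score the tagged percentage of inner and outer cells separately for apex, middle and base. If inner cells shine but outer cells are too faint, try another driver, such as Myo15 elements, whose advantage is unproven. Score it equally strictly and adopt it only if the basal outer rows express enough.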